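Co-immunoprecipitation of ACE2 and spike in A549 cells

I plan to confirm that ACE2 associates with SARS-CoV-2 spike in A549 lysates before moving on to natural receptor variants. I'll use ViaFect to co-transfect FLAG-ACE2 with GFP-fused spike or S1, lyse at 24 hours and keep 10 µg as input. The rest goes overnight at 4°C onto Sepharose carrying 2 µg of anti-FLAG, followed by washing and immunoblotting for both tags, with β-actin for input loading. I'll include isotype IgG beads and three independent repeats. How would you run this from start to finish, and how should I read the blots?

Standard co-immunoprecipitation assumes soluble proteins that retain their tags. ACE2 and full-length spike are membrane glycoproteins, so incompletely dissolved membranes could carry them down together. Their ectodomains bind with nanomolar affinity and tolerate mild detergent, however, so proper solubilisation largely removes this concern. Spike is also cleaved by furin, leaving a C-terminal GFP on S2. This changes the band pattern, but uncleaved spike should still provide signal.

Both tags must leave the signal peptides functional. Transfect the pairs alongside spike without FLAG-ACE2 and FLAG-ACE2 with GFP alone. At 24 hours, lyse on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40 and protease inhibitors, without reducing agent. Clear at 16,000 g for 15 minutes, reserve the input and rotate roughly 0.5 to 1 mg overnight with each bead type. Wash four times, elute in reducing sample buffer at 70°C and blot.

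Expect ACE2 at roughly 120 kDa, spike-GFP at 210 kDa, S1-GFP at 140 kDa and possibly S2-GFP at 120 kDa. Actin should be even across inputs. GFP-fusion bands recovered with FLAG-ACE2, but absent from the controls, confirm association in lysates, which is the likely outcome. A faint 10 µg input may simply reflect modest A549 transfection.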